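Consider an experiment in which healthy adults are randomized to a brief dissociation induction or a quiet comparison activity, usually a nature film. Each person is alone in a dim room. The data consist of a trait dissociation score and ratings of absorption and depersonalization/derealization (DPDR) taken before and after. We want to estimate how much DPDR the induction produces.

Use factual reading as the comparison activity, matched for room, light and time. The reason follows from what gets subtracted.

At trait level t, let B(t) be the DPDR change from simply attending the session. Let I(t) be what the induction adds, and C(t) what the comparison activity adds. Assuming these contributions sum, the expected group difference is:

D(t) = [B(t) + I(t)] − [B(t) + C(t)] = I(t) − C(t).

Thus D equals I only when C is zero. For a nature film, C is positive at average and high t, possibly because passive immersion itself brings detachment. If C were half of I, you would recover half the effect and need about four times the sample for equal power. Extra participants would leave the bias intact.

Reading appears to bring C near zero for DPDR, though not for absorption, so analyse them separately.

That approximation has limited support. To check it, measure trait on another day, fit condition × time × trait with repeated measures, and inspect the readers' change across t. If their DPDR increases, D ≈ 0 need not imply I ≈ 0.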